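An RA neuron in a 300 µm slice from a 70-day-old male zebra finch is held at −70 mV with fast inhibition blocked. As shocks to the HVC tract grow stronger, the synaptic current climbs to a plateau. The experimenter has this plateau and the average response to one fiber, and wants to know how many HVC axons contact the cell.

The usual first move is to slice parasagittally and divide the plateau by the single-fiber current q. But with N inputs summing linearly and a fraction f surviving, the plateau is fNq, so division returns fN. Nuclei equally far from the midline can have axons running obliquely. An axon misaligned by θ exits thickness t within t/tan θ, about 600 µm here for 26°, short of an electrode 1 mm away. To raise f, mount hemispheres dorsal side down on a 26° ramp. That angle is provisional, so confirm that plateaus exceed those from flat cuts while q stays similar.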